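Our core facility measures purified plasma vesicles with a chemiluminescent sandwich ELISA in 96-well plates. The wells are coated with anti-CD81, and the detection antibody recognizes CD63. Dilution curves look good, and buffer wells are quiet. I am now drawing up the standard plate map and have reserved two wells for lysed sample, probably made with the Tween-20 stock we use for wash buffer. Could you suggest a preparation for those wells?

A well produces light when captured material links CD81 to CD63, whether or not that material is a whole vesicle. Concentrated Tween-20 can increase two-marker signal, probably because it leaves numerous fragments bearing both proteins.

Fill those wells with sample sonicated for roughly 20 minutes, kept cold and without detergent. At matched input, (sonicated − blank)/(untreated − blank) gives the surviving fraction, which should be small. Support comes from limited bead-assay evidence, so verify this on your plates. Sample at 0, 5, 10, 20 and 30 minutes, and adopt the earliest time at which light output settles near background.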